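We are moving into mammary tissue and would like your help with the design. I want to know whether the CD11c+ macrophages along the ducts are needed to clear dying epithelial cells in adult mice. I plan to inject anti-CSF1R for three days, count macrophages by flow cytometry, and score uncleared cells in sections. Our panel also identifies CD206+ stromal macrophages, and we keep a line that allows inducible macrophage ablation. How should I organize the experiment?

Establish which cells your antibody removes before assigning any defect to ductal macrophages. Short blockade can deplete subsets unequally, but it may also remove both. Even in the submandibular gland, labs disagree about CD206+ sparing, and neither outcome can be presumed in mammary tissue.

Start with a few antibody-treated and isotype mice, matching the intended dose, route, age and harvest day. For each subset, divide the treated count per gland by the control count. A fall in total macrophages cannot identify which population was lost, and a higher CD206+ percentage can conceal falling numbers. Confirm the result in sections stained for IBA1 and CD206, since digestion may miss cells.

If both methods show ductal loss with stromal sparing, compare blockade with your ablation line, after verifying that it removes both populations. A shared clearance defect would implicate ductal macrophages. It would not exclude a stromal contribution, and surviving cells may be transcriptionally altered.

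If both populations fall markedly, report the effect of broad macrophage depletion. That regimen cannot isolate the ductal cells' role.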